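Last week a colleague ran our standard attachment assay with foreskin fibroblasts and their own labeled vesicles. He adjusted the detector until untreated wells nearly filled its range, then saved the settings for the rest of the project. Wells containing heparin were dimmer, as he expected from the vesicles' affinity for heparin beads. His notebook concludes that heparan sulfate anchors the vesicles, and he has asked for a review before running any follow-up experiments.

The conclusion is premature, and the saved settings could prevent him from discovering that. Heparin carries more sulfate than heparan sulfate (HS), has more binding partners, and may aggregate vesicles. Native HS can impede the very vesicles that heparin blocks. In fibroblast cultures, taking it off cells or vesicles can yield about two to two and a half times the binding, which his nearly full detector would clip.

He should proceed in this order.

1. Discard the saved settings. Reset the gain with a heparinase-treated pilot, and verify a linear response from about 0.1 to 5 times the untreated signal.
2. Incubate cells for one hour at 37°C with heparinases I and III, initially at 1.2 and 0.6 milliunits/mL. Run buffer and chondroitinase ABC controls alongside them.
3. Adjust the dose until immunostaining shows removal, and check that a known HS-dependent ligand loses most of its binding.
4. Separately, incubate labeled vesicles with half the enzyme concentrations overnight at room temperature. Pass treated and mock samples through size exclusion, confirm depletion by ELISA, check that size and brightness are unchanged, and match counts.
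5. Apply about 5 × 10^10 vesicles/mL to chilled cells for one hour at 4°C before washing, fixing, and imaging.
6. Use a single threshold within each experiment and normalize integrated fluorescence to nucleus count. Compute exp(mean(ln(treated/mock))) over independent pairs, and t-test the logs against zero.

Lower binding would support his notebook entry. Higher binding would point to a barrier, and he should then screen matrix proteins such as collagen I and fibronectin and remove candidates from the cells. The barrier finding has a small evidence base, and other laboratories report differing outcomes, so his own digestions must settle it. Neither outcome establishes anything about uptake.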